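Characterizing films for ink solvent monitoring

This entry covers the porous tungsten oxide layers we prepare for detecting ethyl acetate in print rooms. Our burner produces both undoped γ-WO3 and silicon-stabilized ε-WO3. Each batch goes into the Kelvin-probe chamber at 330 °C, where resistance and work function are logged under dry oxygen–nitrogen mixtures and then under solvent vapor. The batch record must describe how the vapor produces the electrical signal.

1. Measure SnO2 first, because its classical response helps separate equipment faults from film behavior.
2. Inspect the oxygen run for every phase and composition. Require reversible increases in both R and φ, plus a straight plot of ln R against φ. Undoped γ-WO3 can give a curve that doubles back, so a pass on ε-WO3 does not transfer.
3. File a failing run without a trendline, since any slope would depend on the points selected. Dry gas does not ensure pure band bending. Oxygen adsorbed as molecules might change dipoles, though this remains a hypothesis.
4. Dose ethyl acetate from sub-ppm levels to tens of ppm in dry air, holding oxygen fixed. This series may be log-linear even after step 2 fails.
5. Fit ln(R/R_air) = Δφ/(mkT), with kT = 52 meV, and base the batch description on this slope if the line is good. Values of m near one agree with depletion control, whereas much smaller values suggest an additional process.
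6. Withhold a single affinity figure unless you have an independently validated reference and an unchanged bulk, because dipole effects can hide within a straight line.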